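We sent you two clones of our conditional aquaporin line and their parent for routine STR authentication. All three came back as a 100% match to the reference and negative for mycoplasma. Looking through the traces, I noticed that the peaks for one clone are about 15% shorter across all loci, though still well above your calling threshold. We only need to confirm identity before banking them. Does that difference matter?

No, that difference doesn't matter, and you can go ahead and bank all three. STR identity rests on which alleles are present at each locus, and all of that clone's peaks were comfortably callable and matched the reference.

A uniform 15% drop in height is ordinary variation in DNA input, amplification or capillary injection. The changes that would deserve a closer look are extra alleles, missing alleles or a marked shift in the balance between peaks within a locus. An even reduction across the profile suggests none of these, so there is no need for a repeat run.

Because clones normally share their parent's profile, STR won't distinguish them from each other or verify the conditional aquaporin modification. Freeze one line at a time to avoid swaps, and file the reports with the passage numbers and your genotyping or induction results.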